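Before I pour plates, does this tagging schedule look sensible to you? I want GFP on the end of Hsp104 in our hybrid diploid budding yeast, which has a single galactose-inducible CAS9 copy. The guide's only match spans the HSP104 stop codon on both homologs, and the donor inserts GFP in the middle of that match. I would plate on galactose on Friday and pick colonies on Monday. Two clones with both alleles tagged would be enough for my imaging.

Yes, keep your weekend schedule. Days on galactose are a problem when this kind of diploid carries a guide against the dispersed Ty1 repeats. Nearly all cells then die, and most survivors have lost CAS9, with about as many alterations as a few hours would give.

Your guide recognizes one locus, and inserting GFP splits the target. Once both alleles are tagged, cutting there stops, so you have no reason to shorten induction. Plate on Friday, genotype Monday's colonies as you normally would, and take two fully tagged clones to the microscope.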